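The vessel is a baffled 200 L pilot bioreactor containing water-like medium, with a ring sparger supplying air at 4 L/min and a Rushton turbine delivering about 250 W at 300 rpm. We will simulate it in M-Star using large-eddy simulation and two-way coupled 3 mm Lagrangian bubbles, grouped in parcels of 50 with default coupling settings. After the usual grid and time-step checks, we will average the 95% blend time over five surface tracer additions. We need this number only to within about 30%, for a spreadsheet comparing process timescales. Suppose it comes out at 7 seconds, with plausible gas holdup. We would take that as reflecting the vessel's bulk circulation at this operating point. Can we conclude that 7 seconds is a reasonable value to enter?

The result can be checked against the standard turbulent blending correlation, which applies to baffled, effectively ungassed tanks of thin liquid. Assuming liquid height roughly equals diameter, 200 L gives a tank diameter of 0.63 m. A Rushton power number of 5, with 250 W at five revolutions per second, implies a 0.21 m impeller. The Reynolds number is about 200,000, so the flow is fully turbulent. The correlation, t = 5.2(T/D)²/(N × Po^(1/3)), then gives about 5.5 seconds.

That estimate carries over only if aeration leaves the impeller in control. The gas flow number is about 0.0014, far below the range for large gas cavities or flooding. Rising air supplies about 0.4 W, calculated as gas flow times hydrostatic pressure, against 250 W from the shaft. The real vessel should therefore blend almost as if ungassed.

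The simulation could still exaggerate the bubbles' influence. Point-bubble coupling assumes that each object is small relative to a grid cell, whereas a parcel of fifty 3 mm bubbles concentrates 0.7 mL of gas, equivalent to an 11 mm sphere. This could distort local velocities and bubble rise. However, a residence time of a few seconds implies only a few hundred parcels, with a total buoyancy of 2 to 3 N, against roughly 100 N exerted by the blades. Such errors could matter for holdup or oxygen transfer, but they are too weak to plausibly shift bulk blending by 30%.

The grid and time-step checks cover resolution, and five additions adequately average turbulent variation at this tolerance. A result of 7 seconds for surface addition also agrees with the independent estimate, given the assumed geometry and the correlation's scatter.

It is reasonable to read 7 seconds as reflecting bulk circulation and to enter it in the spreadsheet as planned.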